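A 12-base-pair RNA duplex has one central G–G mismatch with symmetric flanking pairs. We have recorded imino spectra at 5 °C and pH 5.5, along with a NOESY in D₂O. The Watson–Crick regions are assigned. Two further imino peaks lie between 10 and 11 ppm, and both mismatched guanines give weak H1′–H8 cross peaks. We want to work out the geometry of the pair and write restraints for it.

Most people would first convert the NOEs into distances. Intensity scales as r⁻⁶, and H1′–H8 measures 2.5 Å in syn and 3.7 Å in anti. Since (3.7/2.5)⁶ ≈ 10, two weak peaks seem to demand two anti bases.

That calculation assumes the bases stay put. Mismatched guanines often form a Hoogsteen pair that swaps between syn–anti and anti–syn. With symmetric flanks, each is syn only half the time, and slow to intermediate exchange can broaden its syn peak until it looks anti.

Now derive the imino spectrum. The anti guanine donates its imino to the syn O6 and its amino to the syn N7. A carbonyl-bonded imino resonates upfield. So does the exposed syn imino, which can survive in cold acid. Two peaks therefore fit one bonded and one exposed state, with both residues contributing to each.

If exchange hides the geometry, stopping it should reveal the geometry:

1. Adopt the exchanging pair as your working model. Look for broad aromatic and NOESY peaks and extra neighboring iminos, and take no distances from broadened peaks.
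2. Replace one guanine with N1-methylguanosine. It cannot donate an imino, so it fits only the syn role in this pair.
3. Record an aromatic carbon–proton correlation spectrum. Look for a C8 about 4 ppm downfield of helical anti values, and confirm with an H1′–H8 NOE approaching cytosine H5–H6. An unshifted C1′ does not exclude syn.
4. Compare imino spectra. If you trapped an existing state, the syn imino disappears while the others barely move. Widespread changes suggest an imposed structure.
5. Model each orientation separately, allowing trans α and γ with a C3′-endo sugar at the syn residue. Do not impose the short C1′–C1′ distance of purine–pyrimidine Hoogsteen pairs.

The trapping evidence comes from a few short duplexes near pH 5.4, so step 4 is essential for your own sample.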